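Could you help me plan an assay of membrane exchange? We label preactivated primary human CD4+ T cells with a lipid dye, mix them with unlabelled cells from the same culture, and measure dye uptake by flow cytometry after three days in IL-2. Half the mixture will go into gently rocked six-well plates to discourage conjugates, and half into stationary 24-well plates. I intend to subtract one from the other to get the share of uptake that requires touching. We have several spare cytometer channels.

Give two of those channels to CD25 and ICAM-1. Days of gentle motion can lower both on preactivated cells, even with IL-2 present. If uptake rises with activation, your subtraction would credit touching with a difference that partly reflects less activated cells.

1. Divide each donor's mixture between identical plates at equal volume and density. If rocking needs six-well plates, add a stationary six-well control, since wider wells can themselves reduce contact.
2. Stain when you divide the cells, at 48 hours and at harvest. Record median intensity over all live singlets as well as percent positive, because dimmer cells may stay inside the positive gate.
3. Compute log2(rocked intensity / stationary intensity) per donor and marker. Plan on negative values, but run a pilot first, because support is limited and findings vary among laboratories.
4. Verify that rocking disperses clusters and preserves viability.
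5. Add stationary wells with an LFA-1 blocking antibody or its isotype control to limit contact without motion.

If the markers drop, describe the uptake gap as the joint result of agitation, contact and activation state.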